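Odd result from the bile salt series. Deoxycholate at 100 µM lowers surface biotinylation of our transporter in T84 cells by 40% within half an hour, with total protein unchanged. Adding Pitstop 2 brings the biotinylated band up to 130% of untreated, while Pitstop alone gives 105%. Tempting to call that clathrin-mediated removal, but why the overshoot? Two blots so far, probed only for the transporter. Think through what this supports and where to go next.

This suggests deoxycholate reduces surface transporter, but doesn't yet establish clathrin's role, because Pitstop 2 also inhibits clathrin-independent uptake. I'd consider three explanations for the overshoot, in this order:

1. It may be blot variation, since 130% versus 105% is a small gap for two experiments. Get to four independent repeats, with a dilution series to confirm linearity.
2. The combination may let biotin reach extra protein, through damaged membranes or opened junctions. Probe the pulldown for GAPDH, check dye exclusion and, on filters, measure resistance. If there is leakage, lower the Pitstop dose.
3. Deoxycholate may stimulate both delivery and removal, so blocking removal reveals extra insertion. Pitstop alone would then do little if basal turnover is slow.

Start by reprobing your existing blots for GAPDH and an unrelated surface protein. GAPDH appearing in the combined-treatment pulldown would undermine the rescue itself.

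If that is clean, measure internalisation directly. Label cold with sulfo-NHS-SS-biotin, warm for 5, 15 and 30 minutes under all four conditions, then strip with MESNA, including unstripped and never-warmed controls. More protected transporter early on supports faster endocytosis, whereas an unchanged rate points towards reduced recycling or delivery.

Keep Pitstop serum-free with matched DMSO, and verify it against transferrin. Before naming clathrin, confirm with AP-2 or clathrin heavy chain knockdown, which is also your fallback if Pitstop causes leakage.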